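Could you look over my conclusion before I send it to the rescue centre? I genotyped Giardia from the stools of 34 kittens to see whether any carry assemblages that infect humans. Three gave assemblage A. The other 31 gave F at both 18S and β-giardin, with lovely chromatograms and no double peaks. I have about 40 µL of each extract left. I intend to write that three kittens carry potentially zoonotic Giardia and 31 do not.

Please change those 31 to "undetermined" for now. They do have F, but both your PCRs can favour it over accompanying B while still producing beautiful traces.

Use the remaining DNA to sequence glutamate dehydrogenase from all 34, ideally adding A- and B-specific PCRs. Include known mixtures to show that your panel detects each against an F background. One reliable A or B result makes a kitten positive. Write "none detected" only where those assays worked, and leave failures undetermined. Then report "at least" your positive count, with the unresolved number alongside.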